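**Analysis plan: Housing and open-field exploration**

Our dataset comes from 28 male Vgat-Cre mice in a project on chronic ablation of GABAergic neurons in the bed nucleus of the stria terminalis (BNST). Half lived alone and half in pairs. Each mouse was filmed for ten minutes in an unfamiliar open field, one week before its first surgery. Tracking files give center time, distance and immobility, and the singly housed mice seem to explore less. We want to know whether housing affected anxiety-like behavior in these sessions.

Immobility needs special care when mice are tested weeks to months after losing BNST inhibitory neurons. Such animals can become epileptic, and unfamiliar places appear to provoke seizures, so interpreting their stillness requires video-EEG during the test. Our sessions took place before any surgery, when the neurons were intact. The ablation cannot have influenced these recordings, and we will use the standard analysis.

The primary outcome will be the percentage of time spent in the center. An observer blind to housing will verify the tracking, and sessions will be excluded only for technical failure. We will fit a mixed model with housing as a fixed effect and cage as a random effect, inspect the residuals, and report the difference with its 95% confidence interval.

Distance and immobility will be secondary outcomes, calculated over the full ten minutes. Lower center time with similar total distance will be read as increased anxiety-like behavior. If distance also falls, we will examine the fraction of travel occurring in the center and note that general activity may contribute.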